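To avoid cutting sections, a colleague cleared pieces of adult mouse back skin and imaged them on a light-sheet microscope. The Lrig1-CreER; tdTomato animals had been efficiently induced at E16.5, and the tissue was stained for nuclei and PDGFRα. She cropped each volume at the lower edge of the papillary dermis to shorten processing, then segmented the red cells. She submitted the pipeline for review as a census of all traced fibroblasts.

Cropping to the layer where a lineage is supposed to live saves time, but here it discards part of the population being counted. Whatever the microscope, efficient Lrig1-CreER recombination produces label well below that boundary. Dermal sheaths are richly labelled, reticular dermis contains traced fibroblasts, and a few Sca1+ cells can be marked in the adipocyte layer. Even sparse induction, which chiefly labels arrector pili and dermal papillae, marks structures that this crop would cut through or miss.

She should return to the full-thickness volumes and draw compartments from anatomy with the red channel hidden. Sheaths need their own mask so that they do not inflate the reticular count, and mature adipocytes need separating from nearby stroma. For each mouse and fibroblast compartment, the output should be double-positive cells divided by all PDGFRα+ cells. Uninduced skin, cleared identically, supplies the threshold and the check for leakiness.

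Because this distribution is known mainly from sections of limited numbers of mice, she should verify her deep counts on a few conventional sections stained for Sca1.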